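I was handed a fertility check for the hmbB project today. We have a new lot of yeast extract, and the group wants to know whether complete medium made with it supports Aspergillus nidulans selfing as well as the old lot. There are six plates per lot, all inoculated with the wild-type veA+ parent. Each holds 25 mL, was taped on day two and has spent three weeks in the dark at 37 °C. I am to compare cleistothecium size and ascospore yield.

These counts arise when a colony fertilizes itself and fills its cleistothecia with ascospores, so they reflect genotype, medium, age and air supply together. Could the tape be holding the numbers down here?

It could if I were scoring the hmbB deletion. That strain makes tiny, nearly empty bodies under tape or on ordinary unsealed agar. I would give it 40–45 mL per 9 cm dish, leave it unsealed and search the perimeter after four to six weeks, accepting the loss of viability. But every plate here carries the wild-type parent, which fruits sealed or unsealed. There is no reason to repour or wait longer.

I will score the plates as they stand. I'll take ten cleistothecia from comparable positions on each, clean and measure them, crush them individually in a known volume and count the spores. Diameters of about 180–300 µm and yields of 100,000 to a million would be normal. Then I'll compare lots using plate means as replicates and record the culture conditions with the answer.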